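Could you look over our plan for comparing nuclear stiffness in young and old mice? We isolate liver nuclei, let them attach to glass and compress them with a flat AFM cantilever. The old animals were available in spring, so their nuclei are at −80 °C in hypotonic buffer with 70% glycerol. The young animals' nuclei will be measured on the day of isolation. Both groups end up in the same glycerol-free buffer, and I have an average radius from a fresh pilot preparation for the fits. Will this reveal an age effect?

First give both ages the same storage history: freeze the young nuclei identically, or obtain both groups fresh. Nuclei stored your way can stay about a quarter narrower and a third shorter after the glycerol is diluted away. Your pilot radius would then be wrong, and smaller nuclei also tend to appear stiffer, so storage could masquerade as ageing. Fit every curve using that nucleus's own width and height, and plot modulus against size. Evidence for this shrinkage is limited to one human line, so split a liver preparation and compare fresh with thawed.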